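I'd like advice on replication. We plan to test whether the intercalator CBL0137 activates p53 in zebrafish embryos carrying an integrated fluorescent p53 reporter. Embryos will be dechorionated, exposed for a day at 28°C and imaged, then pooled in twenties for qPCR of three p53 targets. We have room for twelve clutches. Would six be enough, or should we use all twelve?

Before counting clutches, consider that your two assays have a vulnerable step in common. Replication shrinks random scatter but faithfully reproduces any error built into that step. Bacterial taxonomists can resample a flawed sequence alignment endlessly and keep getting the wrong genus.

For you, the built-in assumption is that these promoters fire only when p53 tells them to. In human cells, intercalators that destabilize nucleosomes, including yours and doxorubicin, can activate an integrated reporter without p53. At least one also raises endogenous targets, probably by opening their chromatin. Twelve clutches might just make you surer of a mistaken mechanism. Results from other labs are mixed, and in fish I can only suspect the effect, so check it first.

No number of agreeing images and qPCR runs will establish p53 activation. Begin with three wild-type and three p53-null clutches, matched for background and reporter insertion. Split each among vehicle, closely spaced CBL0137 doses and etoposide, which damages DNA without evicting histones. Etoposide should induce the reporter only in wild types, and any CBL0137 induction in the nulls is p53-independent. Use the variation in that genotype comparison to decide how many of the remaining six clutches you need.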